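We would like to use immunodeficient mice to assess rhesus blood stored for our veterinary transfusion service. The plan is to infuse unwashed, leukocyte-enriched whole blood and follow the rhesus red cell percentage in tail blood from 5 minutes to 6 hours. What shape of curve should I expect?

Don't count on a steady fall. Human blood prepared this way can show a 2–4 hour rise in NSG mice, for uncertain reasons, and rhesus blood might too. Setting 5 minutes to 100% would then exaggerate survival.

Leukoreduced packed cells are the first thing to try. Human ones show no rebound in those hosts, but some disappear before 5 minutes, so don't equate your first sample with the whole dose. Test leukoreduced rhesus cells in 3–5 mice at 2, 5, 30, 120 and 240 minutes, and present both measured and normalized percentages.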